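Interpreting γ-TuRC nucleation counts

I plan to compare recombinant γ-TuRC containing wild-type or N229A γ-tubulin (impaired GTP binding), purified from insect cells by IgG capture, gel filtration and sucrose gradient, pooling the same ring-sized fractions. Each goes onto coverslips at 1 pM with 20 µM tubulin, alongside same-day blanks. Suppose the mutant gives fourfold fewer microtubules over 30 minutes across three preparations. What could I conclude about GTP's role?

Let's imagine we get the fourfold drop, the blanks are clean, and our conclusion still turns out to be wrong. Blanks only tell us about spontaneous nucleation, so we work backwards to what actually sat on the glass.

One possibility is that N229A stopped the ring assembling and we compared rings with fragments. But we selected material by gel filtration and sedimentation, then pooled the same ring-sized fractions. Free γ-tubulin and small subcomplexes would run far away from a complex of about 2 MDa, so poor assembly would mainly cost us yield. To explain the result, roughly three-quarters of the mutant pool would have to be defective while still behaving like rings through both separations, in three preparations. That is unlikely if the peaks and subunit ratios match. Negative-stain EM would confirm the overall shape, although a subtle conformational change could remain and might be precisely how nucleotide binding matters.

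One step closer to the readout, we could have loaded 1 pM of each but attached fewer mutant complexes. Again, we would need about a fourfold difference. A substitution in the nucleotide pocket should barely change how such a large particle attaches, so with concentrations measured the same way, this is also unlikely. If the complexes are fluorescent, counting surface spots gives us nucleation per complex directly.

We can therefore conclude that N229A γ-tubulin is incorporated into ring-sized complexes that nucleate about fourfold less well under these conditions, supporting a role for γ-tubulin's GTP binding in efficient nucleation beyond gross assembly. Both samples have the same αβ-tubulin and GTP supply, so the difference points to γ-tubulin's own site. We haven't shown that hydrolysis is needed, or distinguished a requirement for GTP from one for bound nucleotide generally. Nor can we call binding essential or dispensable, since the mutant may retain some.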